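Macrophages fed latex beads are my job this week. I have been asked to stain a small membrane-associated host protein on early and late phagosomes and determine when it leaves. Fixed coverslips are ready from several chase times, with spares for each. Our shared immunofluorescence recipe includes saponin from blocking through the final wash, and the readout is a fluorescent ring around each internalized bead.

A missing ring could mean that my buffers removed the protein. In Toxoplasma cysts, continuous saponin strips GRA5 more readily with age, mimicking relocation. Phagosome membranes also mature, although I have no evidence of the same effect here. At the earliest and latest times, I will compare our recipe with 10 minutes of 0.01% saponin followed by entirely detergent-free staining. I need both, because a pulse can leave targets inaccessible, as it does young cyst walls. If late rings survive only the pulse, I will suspect extraction before assigning a departure time.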